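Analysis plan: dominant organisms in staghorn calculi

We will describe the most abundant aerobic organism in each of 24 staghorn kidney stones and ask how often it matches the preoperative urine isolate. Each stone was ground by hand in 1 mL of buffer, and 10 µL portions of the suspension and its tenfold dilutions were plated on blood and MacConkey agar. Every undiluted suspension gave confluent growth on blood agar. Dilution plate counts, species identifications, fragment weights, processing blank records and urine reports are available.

The crushing method can decide a culture result when a stone yields only a few colonies. Plating 10 µL from 1 mL sets a detection limit of 100 CFU/mL, and near that limit, cells left inside coarse fragments can make a positive stone look negative. A short bead-beating cycle is preferable in that situation. Here every stone gave confluent growth, so all are far above the limit and there are no negatives to rescue. We will analyze the hand-ground cultures as they stand.

1. We will review the processing blanks and flag any batch whose blank grew.

2. For each stone, we will select a blood agar dilution plate with well-separated colonies, ideally 30–300. The count in CFU/mL equals colonies multiplied by 100 and by the dilution factor. Because the suspension volume was 1 mL, dividing that number by the fragment weight in grams gives recovered CFU per gram.

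3. We will define the dominant organism as the species with the most colonies on that plate, using the MacConkey plate to help distinguish Gram-negative colony types. Species with similar counts will be listed as codominant.

4. We will score a match when a dominant or codominant species also appears in the patient's preoperative urine report. Patients with negative urine cultures will count as nonmatches and will also be listed separately. Those without a usable report will be excluded from this calculation.

5. We will divide matches by the number of evaluable patients and give an exact binomial 95% confidence interval. We will repeat the calculation without any flagged batches.

6. We will tabulate the dominant species and summarize recovered counts by their median and range.

The report will state how the stones were ground and that the culture conditions do not cover anaerobes or some fastidious organisms. A species match will not be treated as proof of an identical strain.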